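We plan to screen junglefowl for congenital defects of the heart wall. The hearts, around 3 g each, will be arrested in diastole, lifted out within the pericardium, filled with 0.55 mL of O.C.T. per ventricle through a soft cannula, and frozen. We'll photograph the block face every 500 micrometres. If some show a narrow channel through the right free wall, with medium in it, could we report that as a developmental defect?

Most people would ask whether the slices tore on handling, but you are photographing the block itself, so that can be dismissed. My concern is earlier, when a well-filled cavity is frozen solid. Watery contents swell just as the tissue around them loses its give, and the thinnest part is liable to open.

That is the likely explanation for a known problem in these hearts: one predicted stroke volume of O.C.T. can rupture the right ventricle during freezing. Your 0.55 mL is that volume. A split with medium in it would look much like your channel, even in a heart that seemed perfect after injection. You would overcount defects, and might describe a malformation that no bird had.

Fill only enough to outline the cavities. Calculate stroke volume in mL as 0.175 × M^1.05, where M is heart mass in grams, and put half into each ventricle, about 0.28 mL at 3 g. Draw off any excess before freezing. Section a few spares before the screen begins, and reduce the fraction further if you find split walls or medium outside them.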